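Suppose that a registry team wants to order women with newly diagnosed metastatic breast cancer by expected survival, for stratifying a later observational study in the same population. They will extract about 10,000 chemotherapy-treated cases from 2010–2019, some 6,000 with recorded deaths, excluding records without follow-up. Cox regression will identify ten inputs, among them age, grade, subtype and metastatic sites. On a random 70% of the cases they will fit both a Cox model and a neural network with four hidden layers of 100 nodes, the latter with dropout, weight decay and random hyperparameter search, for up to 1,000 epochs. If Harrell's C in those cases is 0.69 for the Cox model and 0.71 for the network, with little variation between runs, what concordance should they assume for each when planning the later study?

Harrell's C is the proportion of comparable patient pairs in which the woman predicted to be at higher risk dies first. Measured in the cases used for fitting, it includes some credit for fitting noise. That optimism grows with the model's effective flexibility and shrinks with the number of deaths.

Here the training set holds about 7,000 women and 4,200 deaths. Ten inputs might require 20 to 30 Cox coefficients, leaving well over 100 deaths per coefficient. The optimism should be only a few thousandths, even allowing for variable selection.

The network has roughly 30,000 weights, so it is reasonable to wonder whether it has memorised patients and will fail on new ones. Extensive memorisation, however, would give a training concordance far above that of the Cox model, and this one is only 0.02 higher. Dropout and weight decay restrain the fit, and with ten mostly categorical inputs, many women have nearly identical profiles but different survival times, which no network can separate. A value of 0.71 suggests that it has learned much the same strong prognostic effects as Cox, plus a little extra. That extra may be real interactions or noise, and agreement between runs on the same patients cannot tell which. Losing all of it would still leave the network at about the Cox level.

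The team should plan on about 0.69 for the Cox model and roughly 0.69 to 0.70 for the network. Both should give useful, moderate separation of risk groups in the same population, and the plan need not rely on the network being better. Scoring the remaining 3,000 cases once, with the models fixed, will refine each figure to within roughly 0.015.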